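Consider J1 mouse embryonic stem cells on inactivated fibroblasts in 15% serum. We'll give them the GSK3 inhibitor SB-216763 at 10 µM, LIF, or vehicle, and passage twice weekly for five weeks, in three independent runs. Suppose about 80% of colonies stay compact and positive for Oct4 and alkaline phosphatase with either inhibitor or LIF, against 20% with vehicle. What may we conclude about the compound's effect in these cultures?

I'll follow the cells from plating to the final percentage. They start on fibroblasts in serum, and the feeders supply some LIF and other support. Could that be what keeps the colonies undifferentiated? The vehicle cultures get the same support and fall to 20%, so it cannot explain the gap. The compound might cooperate with feeder signals or act partly through the feeders, but either would still be an effect in these cultures.

Between passages, a cell can self-renew, differentiate or die, and at each transfer differentiated cells may be left behind or fail to form colonies. The final percentage therefore describes survivors, and could reflect selective growth as well as reduced differentiation. However, every arm goes through the same ten or so passages. Handling alone would have to favour undifferentiated colonies enormously in the treated arms to give 80% against 20%, and I see no reason for that. At staining, the feeders contribute no compact Oct4-positive colonies, and five weeks is far too long for leftover marker protein to account for the signal.

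I also wonder whether J1 is unusually responsive. Lines do differ, but that affects how far the result extends, and the question concerns these cultures. GSK3 inhibition is also a well-established support for mouse stem cell self-renewal.

I would conclude that 10 µM SB-216763 maintains compact, Oct4-positive and alkaline phosphatase-positive J1 colonies for five weeks on feeders in serum without added LIF, about as well as LIF does by this measure. Feeder-free maintenance and functional pluripotency would be separate claims needing their own tests.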